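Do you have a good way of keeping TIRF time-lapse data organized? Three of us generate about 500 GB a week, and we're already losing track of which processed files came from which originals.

I'd keep one read-only copy of the originals on a shared server and give every acquisition a permanent ID that all derived files inherit. For example, 250314_AB_003 (date, initials, movie number) becomes 250314_AB_003_mask.tif.

Give each experiment three folders called raw, processed and results. Keep the originals in their native format to preserve the metadata, and put each analysis run in a new dated subfolder with its macro and settings. Have the macro name the outputs and write the source ID into every results table, since manual saving is usually where the link breaks.

Keep one shared spreadsheet with a row per movie, covering ID, cells, treatment, frame interval, TIRF settings and quality notes. Fill it in before leaving the microscope.

You're making about 26 TB a year, so ask IT about institutional storage with a separate backup and an archive tier. Delete intermediates you can regenerate, but keep hand-drawn ROIs. If you need searchable thumbnails or the group grows, OMERO is worthwhile, provided someone will maintain it.

Start with this week's data, and only untangle old files that feed current figures. Timestamps, frame counts and Fiji's Show Info will often identify the original.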